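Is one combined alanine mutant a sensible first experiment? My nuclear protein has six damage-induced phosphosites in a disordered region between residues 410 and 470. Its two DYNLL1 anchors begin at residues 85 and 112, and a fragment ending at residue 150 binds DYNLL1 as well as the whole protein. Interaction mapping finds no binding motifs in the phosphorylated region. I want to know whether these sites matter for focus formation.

Most people would change all six together, and that is right here. Trouble arises when a substitution falls within the segment a partner holds, which for DYNLL1 can include a serine five residues before the anchor. Such sites need protecting, then testing alone and in combination. Yours lie about three hundred residues away, outside the fragment sufficient for binding.

Make the six-alanine mutant, confirm comparable expression and nuclear localization, and score foci beside the parent. If foci decline, divide the sites into smaller groups to find which matter.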